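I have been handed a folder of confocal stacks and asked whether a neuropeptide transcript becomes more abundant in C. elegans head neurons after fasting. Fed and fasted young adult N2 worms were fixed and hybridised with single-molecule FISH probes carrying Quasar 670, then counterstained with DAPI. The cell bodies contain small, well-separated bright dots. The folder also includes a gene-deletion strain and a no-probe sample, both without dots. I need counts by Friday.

Most people would start by running a spot detector and comparing counts per cell. Before I do that, I ask whether the label could have created the dots.

That would worry me with an mNeonGreen fusion, because that protein can form largely immobile foci on its own in worm neurons, even from one gene copy. Lower expression or a relocated tag would not reassure me. I would want a tag-only strain and a version made with monomeric EYFP.

These are N2 worms, however, and their signal comes from dye-labelled probes added after fixation. They contain no fluorescent protein to aggregate. The empty deletion and no-probe samples already address off-target binding and autofluorescence, so I can count as usual.

I will mask the condition names, outline the same neurons in each animal, and detect spots in three dimensions. I will choose a threshold where counts change little with its value and the negative controls stay nearly empty. Then I will average per worm and report the difference between fed and fasted animals with a confidence interval.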